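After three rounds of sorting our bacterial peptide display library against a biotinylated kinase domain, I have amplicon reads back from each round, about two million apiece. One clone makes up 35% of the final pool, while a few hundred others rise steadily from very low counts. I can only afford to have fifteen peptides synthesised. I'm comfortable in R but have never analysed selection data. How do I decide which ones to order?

Order the dominant clone, but choose the rest by consistent enrichment and sequence diversity, since abundance also reflects growth and PCR bias.

Trim and quality-filter the reads, translate the inserts with Biostrings, and count each peptide per round. Merge rare single-base variants into their much more abundant parents, as the 35% clone will generate many false relatives. Add a pseudocount of 0.5, convert to frequencies, and calculate log2 enrichment between rounds. Keep peptides that rise at both steps and have at least 50 to 100 final reads, then rank by overall enrichment. Cluster the top few hundred with stringdist and hclust, and inspect the families with ggseqlogo. A motif shared by independent clones is your strongest evidence.

I'd buy the dominant peptide, eleven representatives of the best five or six families, two strong unrelated risers and one scrambled control. Favour soluble sequences, and watch for known streptavidin-binding motifs if you used streptavidin for detection, including in the dominant clone.

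Before paying, recover or reclone about 25 candidates and test them by flow cytometry with the kinase, the detection reagent alone and an unrelated biotinylated protein. Drop any that bind the controls. If that's too much work, sort the final pool once against the detection reagent alone and sequence it to flag those binders. Put any synthesis label at the end that was tethered to the scaffold.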